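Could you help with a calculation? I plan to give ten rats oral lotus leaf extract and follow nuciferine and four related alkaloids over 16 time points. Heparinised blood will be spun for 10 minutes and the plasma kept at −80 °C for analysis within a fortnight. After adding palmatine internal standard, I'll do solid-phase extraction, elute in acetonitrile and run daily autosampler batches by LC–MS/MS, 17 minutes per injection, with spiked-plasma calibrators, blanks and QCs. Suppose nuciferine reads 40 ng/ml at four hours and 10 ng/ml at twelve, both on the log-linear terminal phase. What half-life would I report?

The calculation depends only on the ratio of the two concentrations, so what matters is whether nuciferine experiences anything that affects one sample more than the other. It spends minutes in blood and the centrifuge, up to a fortnight frozen, a short while thawed, and then hours in acetonitrile awaiting injection.

Degradation along that route could lower the readings, but there is little to drive it. Nuciferine has no ester or amide for plasma enzymes to hydrolyse, and once drawn it is separated from the liver enzymes that clear it. Chemistry is very slow at −80 °C, and extraction removes most of the protein. The autosampler is the longest wait in liquid form: 160 samples at 17 minutes take about 45 hours before standards, so daily batches mean waits of up to roughly a day. That should be mild in capped, cooled, shaded vials. Any solvent evaporation concentrates palmatine along with the analyte and leaves their ratio unchanged.

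Even if some loss occurred, the same fractional loss in both samples would leave the half-life untouched. If the twelve-hour sample alone had lost 10%, the true half-life would be only about 8% longer than the calculated one. A selective loss much greater than that is unlikely for samples handled together, and QCs spread through the batch would reveal substantial drift during the run.

Your concentration falls from 40 to 10 ng/ml, which is two halvings in eight hours. The elimination rate constant is ln(40/10)/8, or 0.173 per hour, and the half-life is 0.693/0.173, so you would report an apparent terminal half-life of 4.0 hours. For the full dataset, fit all the terminal points for each rat and summarise the individual half-lives.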